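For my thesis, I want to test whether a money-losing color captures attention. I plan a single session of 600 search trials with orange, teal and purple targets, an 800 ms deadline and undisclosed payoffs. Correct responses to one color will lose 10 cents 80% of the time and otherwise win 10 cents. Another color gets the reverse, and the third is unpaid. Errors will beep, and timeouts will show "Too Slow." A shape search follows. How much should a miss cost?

Set the cost of a miss to zero. A fine big enough to make responding worthwhile would reward attention to your losing color. You don't need one, because in this task people average roughly two-thirds correct on that color with free misses, although they tail off late.

Counterbalance the colors and provide a $10 balance. On every trial, show the color with the fewest correct responses, settling ties at random. Keep the shape search unpaid and use the trained unpaid color as the baseline, so that all three distractors have been targets. With this design, gain slows search by about 15 to 20 ms, and loss slows it no more than neutral.

Pilot all 600 trials, graph each person's accuracy and timeouts by color and block, and ask which color lost money and whether they skipped it. If responding collapses, try smaller stakes or shorter training first.

The student replies, "Do we know why the losing color doesn't grab attention?"

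The difference from gain comes from the payoffs and survives matching correct responses, but the reason is still open. Perhaps losses produce capture only when attending reduces them, or perhaps they are only weakly learned. Strengthen training if neither behavior nor answers show learning. If either does and people keep responding, run your study.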